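Things that clump can look least active where they're most plentiful. I've been reading about flavonols, plant chemicals that can hold back staphylococci at middling concentrations but let them grow at higher ones, possibly by aggregating. A negative result at high concentration describes only that concentration.

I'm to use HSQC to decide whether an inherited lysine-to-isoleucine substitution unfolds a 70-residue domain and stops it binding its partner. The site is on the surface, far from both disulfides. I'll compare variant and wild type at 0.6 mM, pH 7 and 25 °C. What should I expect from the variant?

I'm making a surface stickier and looking only at high concentration, where association can conceal a property that is still there. My equivalent of returning growth would be vanishing dispersion. If the variant aggregates, its core peaks will broaden away and leave a central huddle, and I could wrongly report unfolding. I can't predict whether it will, but that picture would fit either explanation.

If I see it, I'll rerun both proteins at about 20 μM with many more scans, adding CHAPS by steps to about 10 mM. Restored dispersion would indicate a folded variant that aggregates. CHAPS might itself weaken binding, so I'll also omit it and add each unlabeled version in slight excess to labeled partner, following intensities and shifts alongside a nonbinding control.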